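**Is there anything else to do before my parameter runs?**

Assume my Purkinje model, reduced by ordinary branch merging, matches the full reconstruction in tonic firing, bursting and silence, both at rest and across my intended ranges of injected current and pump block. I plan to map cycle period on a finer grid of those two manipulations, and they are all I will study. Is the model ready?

The match across every firing mode and both manipulations settles it. Heavy merging shortens dendrites and can strip a Purkinje model of tonic firing. When that happens, you insert a long, thin, active coupling compartment, tune its length and refit potassium accumulation. Your reduction already keeps all the behavior you will study, so that compartment would have nothing to restore and would only add tuning work. Keep your present geometry and parameters, and run the grid.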